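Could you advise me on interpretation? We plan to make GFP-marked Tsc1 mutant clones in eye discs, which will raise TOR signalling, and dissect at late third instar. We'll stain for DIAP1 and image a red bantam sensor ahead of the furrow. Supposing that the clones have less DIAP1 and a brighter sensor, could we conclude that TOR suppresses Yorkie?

You would be judging a transcriptional regulator by its finished products, in cells whose general physiology you have changed. A treatment that disturbs the steps between an event and its readout can imitate that event or hide it. Malaria screens meet this when they count parasites left in liver cells: at doses toxic to the host, counts can rebound, possibly because sick cells cannot clear damaged parasites.

Your intervening steps are the production and turnover of DIAP1 and bantam. If Tsc1 loss acts on those, you would announce a suppression of Yorkie that never occurred.

In wing discs, high TOR does lower both products without detectably reducing Yorkie activity, with DIAP1 apparently lost post-transcriptionally. Both products also fall in the eye, where a route bypassing Yorkie is only a suspicion, but that possibility means that you could report just the two decreases.

To settle it, examine ex-lacZ and a minimal Yorkie-responsive diap1 enhancer in the clones, with Yorkie knockdown showing that each can drop. True suppression should lower them, and ideally enhancer occupancy too. Keep those reporters if you later inhibit TOR. In the wing pouch, though apparently not the eye, that makes Yorkie more nuclear and less phosphorylated even as binding and transcription fall.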